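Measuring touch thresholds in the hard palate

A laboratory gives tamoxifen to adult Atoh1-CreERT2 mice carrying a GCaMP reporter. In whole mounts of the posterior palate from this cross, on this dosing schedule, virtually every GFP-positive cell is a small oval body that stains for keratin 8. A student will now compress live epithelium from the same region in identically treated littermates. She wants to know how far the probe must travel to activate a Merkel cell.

Both Merkel cells and other oral epithelial cells can raise their calcium under compression, so a response can be assigned only as confidently as the cell can be identified. Trouble arises when much of the reporter lies outside Merkel cells, as it can with Atoh1-CreERT2 in the adult mouth. VGLUT3-Cre is then the better driver.

Here, however, the label coincides with the Merkel marker keratin 8 in the relevant cross, region and schedule. Specificity, the number of double-positive cells divided by the number of GFP-positive cells, is close to one. The student should keep her mice and proceed as planned.

1. Digest the palate in dispase for 1–1.5 hours at room temperature, and peel the epithelium from the flat region behind the rugae.
2. Lay its basal side on a coverslip, cover it with about a millimeter of 1.5–2% low-melting agarose, and place it on an inverted microscope.
3. Press the agarose with a flat probe for about one second every 45–90 seconds, going deeper each time. Expect most thresholds to lie within a few hundred micrometers.
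4. Register the images, remove defocused frames, and subtract background.
5. Outline single cell bodies about 9–12 µm wide and calculate (F − F0)/F0, where F0 is resting fluorescence. Omit irregular patches and cells that never return to baseline.
6. Finish with 75 mM KCl, which should activate nearly all healthy Merkel cells. It is normal for only a minority to have responded to the probe.

For each responder, the threshold is the smallest displacement that produces a clear rise above baseline noise. She can report these values as Merkel cell thresholds, together with the agarose thickness and the fraction of viable cells that responded.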